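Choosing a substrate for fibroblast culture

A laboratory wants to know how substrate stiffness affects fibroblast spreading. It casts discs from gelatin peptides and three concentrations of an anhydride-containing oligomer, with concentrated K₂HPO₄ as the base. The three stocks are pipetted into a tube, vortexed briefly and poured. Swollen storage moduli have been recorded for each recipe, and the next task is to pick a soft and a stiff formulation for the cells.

Recast the discs before choosing, because these moduli may reflect mixing as well as composition. Concentrated phosphate forms a precipitate when it meets the peptide. If oligomer is present, cross-linking starts before the solid dissolves, leaving weak, uneven gels. Adding phosphate last invites the same trouble.

Keep the amounts unchanged, but first mix the peptide and phosphate thoroughly for at least 30 s, continuing until completely clear. Only then add the oligomer, vortex for 5 s and pour. Select the soft and stiff formulations from the moduli of these new discs.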